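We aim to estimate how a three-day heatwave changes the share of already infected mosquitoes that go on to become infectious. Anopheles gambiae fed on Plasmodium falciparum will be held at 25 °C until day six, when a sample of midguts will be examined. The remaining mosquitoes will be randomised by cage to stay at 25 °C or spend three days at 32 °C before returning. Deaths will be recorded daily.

The primary outcome will be conversion, the proportion of surviving oocyst-positive mosquitoes that develop salivary gland sporozoites. Midgut prevalence cannot answer our question, since infection precedes the heatwave and a visible oocyst does not guarantee an infectious bite.

Under unbroken 30 °C from the blood meal, conversion in one laboratory pairing of these species is roughly a seventh, compared with nearly 100% at moderate temperatures. Whether heat harms established oocysts or acts earlier is unknown, so a late pulse could do much or little. We will not import that value.

From day nine, we will dissect glands from 10–60 mosquitoes per arm daily until both arms plateau. Midgut and gland data will be fitted jointly, with gland positives binomial with probability O × C × F(t). Oocyst infection probability, O, will be shared between arms. Conversion, C, and the share of converters positive by day t, F(t), will be free to differ. We assume that survival within each arm is independent of infection.

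We will report the heatwave-to-control ratio of C, with its confidence interval, alongside mortality.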